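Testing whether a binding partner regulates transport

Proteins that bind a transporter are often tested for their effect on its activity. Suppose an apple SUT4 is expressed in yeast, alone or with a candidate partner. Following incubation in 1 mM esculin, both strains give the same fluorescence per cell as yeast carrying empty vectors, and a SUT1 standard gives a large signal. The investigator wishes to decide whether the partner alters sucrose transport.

Equal readings invite the conclusion that the partner does nothing. However, even complete inhibition would be invisible when the transporter alone reads at background. Low-affinity carriers can give exactly that reading while fully functional, and a high-affinity standard will not reveal the problem.

The fraction of maximum rate reached at substrate concentration S is S/(Km + S). For a hypothetical Km of 8 mM, moving from 1 to 8 mM raises this fraction from one ninth to one half, which can lift uptake clear of background.

First establish a baseline with SUT4 alone. Incubate it in 8 mM esculin at pH 5 for one hour at 30 °C, wash twice, and normalize fluorescence to OD600. Require a reproducible excess over matched vector cells. Next, show that 20 mM sucrose competes more strongly than either glucose or sorbitol. Only then compare strains with and without the partner.

Evidence for this concentration is narrow, and laboratories have had mixed outcomes. Verify it by titrating from 1 to 8 mM, measuring vector background at every step.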